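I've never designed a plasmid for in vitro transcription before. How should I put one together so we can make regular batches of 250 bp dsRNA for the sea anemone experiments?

For regular batches, I'd use two outward-facing T7 promoters, each with its own target copy. One target between inward-facing promoters is easier to clone but can yield severalfold less in vitro, probably because the polymerases collide.

The order is target, leftward promoter, roughly 225 bp spacer, rightward promoter, target, with a unique restriction site at each end. Both copies must point the same way, or you'll make only one strand. Synthesis is easiest, though the repeat may mean ordering two halves. Pick a high-copy backbone without its own T7 promoter, such as pUC19.

- Choose an exonic region and check it against your anemone's transcriptome, avoiding matches of about 19 bases or more to other genes. Make a second, non-overlapping construct to confirm phenotypes, and a length-matched control such as GFP, provided your animals don't express it.
- Keep GGG at each transcription start, since T7 initiates best that way.
- Choose enzymes that don't cut the insert and leave blunt ends or 5′ overhangs, because 3′ overhangs encourage spurious transcripts.
- Sequence the whole cassette, confirming both copies survived, and freeze a glycerol stock.

For each batch, cut on both sides, confirm complete digestion on a gel and purify the DNA. Any uncut plasmid gives long run-around transcripts. Transcribe about 1 µg in a 20 µl high-yield reaction for four hours at 37°C, which typically gives tens of micrograms. Heat to 75°C for five minutes, cool slowly, treat with DNase and precipitate with sodium acetate and ethanol. Look for one band near 250 bp, then store aliquots at −80°C.

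To reduce slower, multimer-like bands, you can add three tandem terminators beyond each copy, cut in the backbone instead, and trim the RNA's single-stranded tails with RNase T1 before purifying.

For modest amounts, an inward-facing cassette is fine, and amplifying it by PCR saves plasmid preps and digests. L4440 is a ready-made version, though it adds some polylinker to your RNA. If one strand dominates, use two single-promoter templates and anneal equal amounts of their products.

Before ordering, check that long dsRNA works in your species. In Nematostella embryos, short hairpin RNAs are the usual choice and can be transcribed from annealed oligos without cloning.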